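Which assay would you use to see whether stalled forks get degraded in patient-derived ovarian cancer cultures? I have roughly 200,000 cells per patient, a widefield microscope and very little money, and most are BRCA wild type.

I'd use DNA fibre spreads, which need only a few thousand cells per slide and image well by widefield.

Seed about 30,000 cells per well in a 24-well plate. Label with 25 µM CldU then 250 µM IdU, 30 minutes each. Harvest one well immediately, then wash two thoroughly and give them five hours of fresh 4 mM hydroxyurea, one with 50 µM mirin. Score 100 to 150 fibres each, blind. A falling IdU/CldU ratio indicates degradation, and mirin rescue implicates MRE11. Include a BRCA-deficient control line so negative results are interpretable.

Check EdU uptake and PAX8 staining first, since slow growth and fibroblast overgrowth are common. If your real aim is predicting PARP inhibitor response, RAD51 foci in geminin-positive cells after irradiation are better validated.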